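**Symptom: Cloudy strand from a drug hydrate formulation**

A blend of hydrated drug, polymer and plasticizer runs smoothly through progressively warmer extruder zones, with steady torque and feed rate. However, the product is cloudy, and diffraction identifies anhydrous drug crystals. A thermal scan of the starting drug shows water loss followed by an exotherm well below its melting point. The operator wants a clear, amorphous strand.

**Cause:** Some hydrates are disordered for a short time after losing water, and the exotherm suggests their return to crystals. In a blend, this opportunity can pass before the polymer is soft enough to dissolve anything.

**Fix:** Melt the polymer and plasticizer first. Bring that melt down into the drug's dehydration range, below the exotherm. Introduce the hydrate separately there, with intensive kneading immediately afterward.

**Check:** Few formulations have been tried this way, so use polarized light to compare your product with anhydrous drug processed identically.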